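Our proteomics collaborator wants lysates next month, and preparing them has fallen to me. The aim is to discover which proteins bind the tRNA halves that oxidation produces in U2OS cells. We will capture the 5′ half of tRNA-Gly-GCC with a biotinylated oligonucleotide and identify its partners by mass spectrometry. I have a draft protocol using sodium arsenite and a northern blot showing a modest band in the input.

First I must replace the treatment with 2 hours of 100 µM menadione. Every protein we identify will be interpreted according to how the halves arose. Menadione's halves disappear with the antioxidant N-acetylcysteine (NAC), but arsenite's remain. The draft would be fine if any halves would do, but our claim concerns oxidation.

I should also get more material to capture. Menadione frees RNases from their inhibitor RNH1 and oxidatively stalls RTCB, which likely ligates cut tRNAs back together. Arsenite manages just the first of these, and hydrogen peroxide just the second.

Other groups have had varying outcomes, so I'll try a small batch before scaling up. Vehicle-treated and menadione-treated dishes will each be run with and without 5 mM NAC. On the northern, I want abundant glycine halves that NAC removes, along with precursor tRNA-Tyr fragments as evidence of stalled RTCB. NAC might neutralize menadione chemically, so a non-thiol antioxidant must protect as well. If those checks pass, I'll send all four conditions for capture.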